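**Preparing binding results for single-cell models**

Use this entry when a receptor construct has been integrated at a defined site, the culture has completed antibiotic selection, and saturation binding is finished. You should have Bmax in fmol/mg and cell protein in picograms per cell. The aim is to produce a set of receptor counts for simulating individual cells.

These data come from averaging many uncloned cells selected only for resistance. Their expression may be even or may span undetectable to very high, depending on the receptor.

1. Multiply 0.602 by Bmax and protein per cell to obtain the mean that every model must preserve.
2. Simulate both narrow and broad populations, including up to half negatives, because single-site integration does not establish the shape.
3. Stain the pool beside parental cells, because binding cannot distinguish those populations.
4. Adopt the measured shape, since overlooking negatives inflates the number of potential responders.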